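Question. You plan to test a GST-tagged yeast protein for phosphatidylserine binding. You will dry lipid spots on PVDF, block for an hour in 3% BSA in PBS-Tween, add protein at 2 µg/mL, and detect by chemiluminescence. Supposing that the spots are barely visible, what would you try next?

Model answer. Something bulky reaches the target before the probe does. Binding reports only exposed sites, so a covered target seems scarce. Similarly, some histidine-tagged proteins run straight through nickel columns although soluble, possibly because their tags are hidden.

Here BSA probably covers the small lipid head groups, so a real interaction could be dismissed.

Since pre-blocking can weaken or erase overlay signals, I would block and bind together. I would mix the protein, still at 2 µg/mL, into fresh 3% BSA in PBS-Tween, put a newly dried membrane straight in, and rock for 1.5 hours at room temperature. A pre-blocked duplicate, given equal time with protein and imaged in the same exposure, should show whether the order was responsible.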